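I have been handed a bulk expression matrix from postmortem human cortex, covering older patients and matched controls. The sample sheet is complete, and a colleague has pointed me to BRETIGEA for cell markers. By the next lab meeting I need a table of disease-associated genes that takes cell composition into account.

A rushed table would claim adjustment for oligodendrocyte progenitors that I had hardly measured. Their markers intercorrelate at roughly 0.1, while other types reach 0.4–0.8, yet a score comes out anyway. My default covariates will be neurons, astrocytes, microglia, oligodendrocytes and endothelium.

Those figures are only guides, so I'll calculate median pairwise correlations within each top-100 list myself. I'll also compare estimates across 100 random draws, taking 50 of the top 500 markers, or 25 of 250 for progenitors. Any type whose markers disagree and whose estimates wander stays out.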